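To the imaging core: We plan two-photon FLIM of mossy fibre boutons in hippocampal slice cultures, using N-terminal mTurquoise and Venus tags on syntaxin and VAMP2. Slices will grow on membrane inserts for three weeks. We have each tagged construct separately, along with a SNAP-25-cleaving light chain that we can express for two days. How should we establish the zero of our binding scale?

Thanks for asking ahead. Silenced slices might seem the natural choice, but that would tie a simple readout to an outcome with many more requirements. The readout can stay positive when any of those fails. In Bacillus, nearly every spore may retain a plasmid while many lack the fluorescent coating protein it encodes. Why is unknown, but carrying the gene is clearly insufficient.

Similarly, two SNAREs being close is insufficient for fusion, so stopping fusion needn't separate them. Your zero would probably be too high, and all binding underestimated.

In dissociated cortical neurons, SNAP-25 cleavage nearly removes post-fusion complexes and shaft FRET, yet boutons stay about 16% bound, probably as binary complexes promoted by active zones. We suspect the same in your slices, though it needs checking.

Set zero with donor-only slices, and use a syntaxin/syntaxin pair to test for crowding. Treat silenced slices as a separate experimental group, with matched acceptor levels and cleavage confirmed by immunostaining. If the pattern carries over, their shafts should approach your zero while their boutons remain at, or somewhat above, the untreated bouton-minus-shaft difference.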